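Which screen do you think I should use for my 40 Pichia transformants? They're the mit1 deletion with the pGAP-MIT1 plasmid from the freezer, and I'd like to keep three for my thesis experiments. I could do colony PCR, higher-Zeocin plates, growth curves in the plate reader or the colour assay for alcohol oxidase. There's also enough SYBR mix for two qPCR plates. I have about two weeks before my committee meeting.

Shortlist with the alcohol oxidase colour assay, then choose by methanol growth and copy number. GAP tends to supply less Mit1 on methanol than the induced native promoter, so single-copy clones may give colour yet grow slowly. You may need two copies.

1. On days 1 to 3, streak all 40 to single colonies on 100 µg/mL Zeocin, patch onto 500 µg/mL to flag likely multicopy clones, and order any primers.
2. On days 4 to 6, grow them in glycerol, wash, and induce in 0.5% methanol for about 6 hours. Assay permeabilized cells at equal OD alongside wild type and the deletion. Keep about ten closest to wild type, including likely multicopy clones, confirm them by colony PCR across the GAP promoter and MIT1 junction, and freeze stocks.
3. On days 7 to 10, use one qPCR plate for genomic MIT1 copy number against ARG4, with wild type as the single-copy reference. Run methanol growth curves alongside, filling the edge wells with water to limit evaporation. Check supernatants with Nash reagent, since lingering formaldehyde suggests incomplete rescue.
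4. On days 11 and 12, use the second plate for MIT1, AOX1 and ACT1 transcripts in your best five and wild type after 3 hours on methanol, including no-RT controls.

Keep three clones with the lowest copy number that matches wild-type growth and formaldehyde clearance. If your thesis needs a normal response to methanol concentration, use the native promoter, since GAP doesn't reproduce native MIT1 regulation. If none gives colour while wild type does, induce overnight and sequence the freezer plasmid.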